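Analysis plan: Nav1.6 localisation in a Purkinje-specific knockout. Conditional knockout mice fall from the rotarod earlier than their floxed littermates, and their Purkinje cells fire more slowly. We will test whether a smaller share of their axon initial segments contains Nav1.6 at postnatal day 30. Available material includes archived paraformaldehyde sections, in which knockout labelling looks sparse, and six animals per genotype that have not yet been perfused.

Scoring only the archive could report channel loss where the channel is merely undetected. Such undercounting can differ by genotype despite matched processing and blinding, and a deficit can disappear entirely with glyoxal and a better antibody. We will therefore claim neither loss nor reduced levels before restaining.

**Tissue.** New animals will receive PBS and then pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol. After overnight postfixation and cryoprotection, 20 µm sections will be labelled for Kv1.2 and Nav1.6, using an antibody piloted on controls.

**Acceptance.** Both genotypes must show pinceaux, and nearly all control segments must be Nav1.6-positive. If controls fall well short, we will improve detection first.

**Outcome.** The surrounding Kv1.2-positive pinceau will define each segment, avoiding the dense ankyrin-G signal of the granule layer. We will compare 100 × positive segments / identified segments, with one value per animal.

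**Interpretation.** Equal fractions will not establish equal channel amounts or currents. Because glyoxal's own benefit is uncertain, disagreement with the archive will prompt a fixative comparison with antibody and landmark held constant.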